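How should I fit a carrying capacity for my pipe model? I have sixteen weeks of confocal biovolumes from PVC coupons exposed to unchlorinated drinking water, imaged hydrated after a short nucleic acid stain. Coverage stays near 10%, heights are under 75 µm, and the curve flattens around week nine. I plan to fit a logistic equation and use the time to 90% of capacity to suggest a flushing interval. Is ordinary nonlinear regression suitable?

A direct fit could give you too low a capacity, reached too early, and your flushing interval would inherit the error. Clusters in even sparse films can fluoresce only at their edges, probably because dye enters poorly. Measured biovolume can then stall while cell numbers increase severalfold.

Before fitting, examine XZ and YZ cuts through the largest clusters from each week. Dark cores make those biovolumes lower bounds. Recalculate with outlines filled in each slice and report both versions, although filling is unvalidated and may count real cavities.

Next, run a series in which every coupon is split. Image one piece, and recover cells from the other by sonicating for about three minutes in filtered, dechlorinated water, scraping, and rinsing. Measure flow cytometric counts and intracellular ATP, expressing each as concentration × pooled volume ÷ sampled area.

If these climb while hollow clusters give flat biovolume, model the counts instead. You may find that no capacity can be estimated yet. Do not rescale the old curve by a constant, because cells and matrix can change independently.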